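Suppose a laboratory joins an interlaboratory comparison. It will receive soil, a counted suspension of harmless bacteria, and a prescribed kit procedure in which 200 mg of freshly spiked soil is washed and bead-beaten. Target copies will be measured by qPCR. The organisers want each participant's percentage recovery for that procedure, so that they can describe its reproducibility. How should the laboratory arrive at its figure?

Start with how the reading arises. Let N be the number of target copies added inside cells. An extraction delivers some fraction R of them to an eluate of volume V. If qPCR is uninhibited, the concentration it measures is C = N × R / V. Rearranging gives R = C × V / N.

The value of R belongs to the procedure as well as to the organism and the soil. For freshly added bacteria, it is lower on average when the sample is lysed whole than when cells are separated before bead-beating, and in soil it is higher again with a recipe that returns the solids. That matters to someone who needs as much intracellular DNA as possible. Such a person would try separation and, because laboratories obtain different results, check native 16S yield against washed soil lysed whole.

Here the organisers are asking for R of the prescribed procedure itself. Whatever that procedure loses is part of the quantity being measured. Adding a separation step would give the R of another procedure, and would mix a difference of method into the spread between participants. The ordinary approach is therefore correct, and the steps follow from the formula.

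1. Calculate N from the suspension's cell concentration, the volume added and the target copies per cell.
2. Spike the required number of 200 mg portions, and keep an unspiked portion to measure background.
3. Wash, bead-beat and purify exactly as instructed, recording V.
4. Measure C against the specified standards, with a dilution to confirm that the reaction is uninhibited, and subtract any background.
5. Calculate 100 × C × V / N for each portion, then find the mean and standard deviation.

The laboratory should run the kit procedure unchanged and submit the recovery it obtains, however low.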